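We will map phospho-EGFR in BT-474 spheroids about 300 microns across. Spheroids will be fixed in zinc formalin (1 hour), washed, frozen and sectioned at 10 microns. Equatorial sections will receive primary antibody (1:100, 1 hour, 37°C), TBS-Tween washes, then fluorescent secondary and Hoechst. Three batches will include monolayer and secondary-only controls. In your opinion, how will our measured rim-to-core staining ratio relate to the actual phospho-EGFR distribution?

The natural reading is that the rim-to-core ratio will follow the real distribution of phospho-EGFR, so a brighter rim would mean more phosphorylated receptor in the outer cells.

That reading would fail if the reagents could not reach the interior. In an intact 300 micron spheroid, a one-hour antibody incubation could easily produce a bright shell around an unlabelled centre. Here, however, the spheroids are sectioned before staining. An equatorial section exposes core and rim on the same cut face, and both receive the same antibody concentration, incubation and washes. The antibody has at most 10 microns to travel in either region, and any incomplete labelling through that thickness is shared by both.

Only the fixative has to enter the intact spheroid. Formaldehyde is small and diffuses across a 150 micron radius within minutes, well inside the hour allowed, so it is unlikely to create a substantial false gradient. The secondary-only sections provide the background for each region, and Hoechst shows whether the core contains intact cells at comparable density.

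The straightforward reading therefore holds. The background-subtracted ratio should be a fair, semi-quantitative measure of relative phospho-EGFR at the rim and core. A ratio consistently above one across the three batches would indicate real enrichment in the outer cells, while a ratio near one would indicate a broadly even distribution. The staining protocol is suitable as planned.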